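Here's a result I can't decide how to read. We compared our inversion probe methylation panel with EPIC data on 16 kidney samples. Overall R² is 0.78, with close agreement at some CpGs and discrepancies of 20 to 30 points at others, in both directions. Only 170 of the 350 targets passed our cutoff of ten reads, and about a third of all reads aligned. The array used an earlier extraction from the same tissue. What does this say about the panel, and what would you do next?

The panel is detecting real methylation, but it isn't yet quantitative, and my best bet is too few independent molecules. At ten reads, a site that is 50% methylated has a standard error of 16 points, enough to explain your discrepancies in both directions. PCR duplicates make that worse.

First plot the discrepancy against depth, deduplicated if you have UMIs. If it collapses above 50 to 100 molecules, coverage is the problem. Sites that disagree in the same direction across samples instead suggest CpGs or SNPs under the arms, off-target capture or a poor array probe. Disagreement concentrated in certain samples points to the extractions, since pieces of kidney can differ considerably in cell composition.

Next inspect the unaligned reads. Arms joined with no insert mean empty circles, so use more DNA or less probe and size-select the library. With Stoffel fragment and Ampligase, more dNTP can also mean fewer inserts, so try 5 and 50 nM with a 16-hour fill near 50 °C. This varies between labs, so compare with your current recipe by insert fraction and targets covered. Proper inserts suggest a trimming or alignment problem, particularly untrimmed UMIs or the wrong strand setting, which could be fixed without bench work. Check that non-CpG conversion exceeds 99% too.

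Getting only half the targets isn't unusual before rebalancing, so boost or redesign the weak probes and rerun a few samples in duplicate, ideally from the array extraction, with 0, 50 and 100% standards. Aim for 100 molecules per site and judge by per-site differences, because pooled R² flatters agreement. Settle persistent disagreements by pyrosequencing or amplicon bisulfite sequencing.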